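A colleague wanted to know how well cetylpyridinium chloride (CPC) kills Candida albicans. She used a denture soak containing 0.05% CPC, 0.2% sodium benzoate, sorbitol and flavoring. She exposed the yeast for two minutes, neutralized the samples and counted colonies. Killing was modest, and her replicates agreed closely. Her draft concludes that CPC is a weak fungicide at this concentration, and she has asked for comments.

Most people would first test the soak without CPC and, if that killed nothing, accept her conclusion. But an ingredient that is harmless to yeast can still suppress the antiseptic, and neither that blank nor more replicates would show it.

Benzoate is the suspect. It can weaken CPC against an enveloped virus, probably by drawing the surfactant into micelles. That evidence is limited, so the effect on yeast needs checking. Using mM = 10,000 × percent (w/v) / molecular weight, her soak has about 14 mM benzoate against 1.5 mM CPC.

She should run 0.05% CPC alone and CPC plus 0.2% sodium benzoate beside the soak and the blank, matching pH, soil load and exposure. After confirming that neutralization works, she should calculate log10(control count / treated count) for each.

If adding benzoate lowers killing beyond replicate variation, it is antagonistic. If that mixture also matches the soak, benzoate can account for the shortfall. For now, her draft should attribute the result to the soak and say that it probably understates CPC alone.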